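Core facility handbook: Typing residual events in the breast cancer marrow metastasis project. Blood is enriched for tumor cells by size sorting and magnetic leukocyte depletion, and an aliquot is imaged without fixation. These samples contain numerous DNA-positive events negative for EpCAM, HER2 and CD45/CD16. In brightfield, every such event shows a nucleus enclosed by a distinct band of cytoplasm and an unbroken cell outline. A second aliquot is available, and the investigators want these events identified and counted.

The usual first choice is to extend the lineage panel, starting with an erythroid marker, and that is correct here. It falls short when an enriched product contains many bare nuclei, which pass size selection without surface antigens and need a stain such as concanavalin A. Every unidentified event in these samples has cytoplasm and a complete outline, so proceed with conventional cell typing.

1. Stain the second aliquot with the existing panel plus glycophorin A and CD41. These additions identify erythroblasts and megakaryocytes, both of which can escape leukocyte depletion. Marrow infiltration makes circulating erythroblasts especially plausible.
2. Prepare single-stain and fluorescence-minus-one controls. They allow you to correct spillover and place the new thresholds.
3. Collect fluorescence and brightfield images, and select focused, single, DNA-positive cells without tumor markers. This keeps mature red cells and aggregates out of the count.
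4. Assign cells bearing only CD45/CD16 to leukocytes. Depletion is never complete, and these cells belong in the background total.
5. Assign cells bearing only glycophorin A to erythroblasts. Check that the signal surrounds the nucleated cell, because an adjacent red cell can give a false positive.
6. Assign cells bearing only CD41 to megakaryocytes if staining runs continuously around the membrane and the morphology agrees. Scattered dots come from adherent platelets and say nothing about the underlying cell.
7. List all other cells as unclassified. A missing signal does not establish a lineage, and tumor cells can lack both EpCAM and HER2. If this group is large, check antibody performance and then consider further markers.
8. Divide each count by the blood volume that the aliquot represents, and also by all DNA-positive, tumor-marker-negative events. The first figure gives abundance and the second gives composition.
9. Process healthy donor blood in parallel to show which cells the workflow normally carries through.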